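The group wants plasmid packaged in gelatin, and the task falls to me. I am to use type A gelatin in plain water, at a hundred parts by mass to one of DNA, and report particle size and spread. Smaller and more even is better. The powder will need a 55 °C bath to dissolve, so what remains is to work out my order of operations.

My instinct is to add DNA while everything is fully melted, but in this mixture that makes worse particles. Combining at 55 °C more than doubles their size relative to 37 °C or room temperature, and widens the spread considerably. What I really need, then, is a second bath. Any heating and chilling for stability belongs after the particles exist. I'll dissolve at 55 °C, wait until the gelatin itself reads about 37 °C, add plasmid warmed to match, and vortex at top speed for a minute.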